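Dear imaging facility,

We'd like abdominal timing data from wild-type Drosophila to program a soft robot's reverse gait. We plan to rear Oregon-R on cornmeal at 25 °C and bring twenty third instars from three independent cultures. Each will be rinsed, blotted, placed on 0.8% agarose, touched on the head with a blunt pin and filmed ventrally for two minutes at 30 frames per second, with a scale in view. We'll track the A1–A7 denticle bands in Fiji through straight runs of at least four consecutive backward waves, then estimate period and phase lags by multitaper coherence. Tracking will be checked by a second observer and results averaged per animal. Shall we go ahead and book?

To get a phase lag, we need a touch to trigger reversal, the reversal to last four straight waves, and those waves to be trackable. The tracking looks sound. Denticle bands are good ventral landmarks, and a wave lasting roughly one to two seconds gives us several frames of delay between neighbouring segments. Rinsing and blotting should remove obscuring food and water. Larvae can dig into soft agarose, but that is unlikely to dominate such short recordings.

The larger loss comes earlier. A wild-type larva touched once on the head typically pauses, retracts, turns or makes one or two backward waves before moving forward again. Longer reversals occur, but we also require them to be straight, and the escape response tends to end in a turn. Filming for two minutes adds little because the stimulus is already over. Twenty animals could therefore give us mostly forward crawling and only a handful of qualifying runs.

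What survives that filter may also mislead us. We would be selecting the strongest responders, whose startle timing may not represent a steady reverse gait. Accepting shorter runs would not rescue the planned analysis, since one or two cycles give multitaper coherence very little to work with. Neither a second observer nor averaging per animal can supply the missing cycles.

I am fairly confident that too few sustained reversals is the main risk, though the yield in this stock is uncertain. Before booking the full session, we should make one change: replace the single touch with a sustained aversive stimulus, such as a bright blue light spot kept on the head and filtered out of the camera, confirming on a few larvae that it gives straight runs of at least four waves. Once it does, we can book and keep the tracking and analysis as proposed.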